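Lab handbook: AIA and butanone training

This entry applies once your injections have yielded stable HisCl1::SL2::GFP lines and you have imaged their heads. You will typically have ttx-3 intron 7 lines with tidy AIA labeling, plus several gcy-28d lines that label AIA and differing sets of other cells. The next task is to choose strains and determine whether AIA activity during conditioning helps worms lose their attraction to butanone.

Normal learning in an AIA-restricted line does not exclude AIA, since other neurons may compensate or silencing may be incomplete.

1. **Retain lines labeling AIA reliably plus other neurons.** Choosing only the tidiest risks a false negative. Tally each cell's labeling frequency, because gcy-28d transgenes vary.
2. Find a histamine-dependent defect. Give food-deprived animals 90 minutes in buffer, 1 mM butanone, 10 mM histamine, or both. Wash three times and test on drug-free plates to confine silencing to training.
3. Check the odor-by-histamine interaction by two-way ANOVA. Reject lines that learn poorly without histamine or lose attraction after histamine alone, since their defects are uninterpretable.
4. **Remove HisCl1 from AIA in the defective line.** Coinject equally concentrated sense and antisense HisCl1 plasmids under the long ins-1 promoter. Recovery on histamine ties the defect to AIA. Use unc-4 to spare AVF for comparison.
5. Repeat the knockdown against GFP, because double-stranded RNA can travel. Only intended cells should go dark, although dim ASI is difficult to judge.
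6. Report recovery as evidence for an AIA-containing circuit, because it does not identify the partners.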